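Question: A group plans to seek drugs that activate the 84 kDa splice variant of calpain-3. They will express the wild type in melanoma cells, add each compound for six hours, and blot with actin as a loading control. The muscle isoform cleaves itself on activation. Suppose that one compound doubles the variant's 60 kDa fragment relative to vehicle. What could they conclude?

Model answer: The readout is borrowed from a different isoform in a different cell. A marker reports one process only if nothing else generates it. Here a compound that stimulated some cellular protease could increase the fragment and be falsely listed as a calpain-3 activator. They could conclude only that more fragment accumulates.

In melanoma cells, this variant and its active-site mutant both give substantial full-length protein and similar fragments, although essentially only the wild type harms the cells. The mutation removes self-cleavage alone, so the remaining cuts are probably made by other enzymes. The group should treat wild type, mutant and empty vector in parallel, and compare fragment signal as a fraction of fragment plus full-length signal. An equal rise in the mutant would point to other proteases. A claim of activation needs increased substrate cleavage that is specific to the wild type.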